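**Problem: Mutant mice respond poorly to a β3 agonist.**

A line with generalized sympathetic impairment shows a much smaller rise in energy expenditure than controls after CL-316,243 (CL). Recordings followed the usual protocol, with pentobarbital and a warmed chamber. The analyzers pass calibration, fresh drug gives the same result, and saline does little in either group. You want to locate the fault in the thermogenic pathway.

**Likely cause:** The anesthetic may be producing much of the difference. It depresses breathing and circulation, and these mutants probably cannot raise oxygen delivery enough to supply even healthy fat. Saline controls cannot expose that limit. Support comes from one model, so confirm it in your line.

**Fix:** Repeat the assay without anesthesia.

1. Acclimate mice singly in metabolic cages at 33 °C for about 90 minutes.
2. Inject saline to gauge handling effects, then allow every mouse the same recovery time.
3. Administer 1 mg/kg CL subcutaneously and record for three hours.
4. Average expenditure across approximately minutes 40–180, avoiding injection spikes, and subtract the settled baseline.
5. Compare genotypes within each sex, with body mass as a covariate, and inspect activity.

**If a gap persists:** Run respirometry on fresh, collagenase-digested brown fat, adding 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP in sequence. Weigh the depot and quantify UCP1 and respiratory chain proteins. Normal tissue suggests an outside cause. Expect real tissue differences after housing at 22 °C, where controls recruit their fat through sympathetic nerves.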